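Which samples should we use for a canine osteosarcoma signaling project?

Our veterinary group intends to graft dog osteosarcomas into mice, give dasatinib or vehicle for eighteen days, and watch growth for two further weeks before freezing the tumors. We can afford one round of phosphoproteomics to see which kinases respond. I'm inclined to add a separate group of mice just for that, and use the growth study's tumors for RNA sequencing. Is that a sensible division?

Hold off on the extra mice, and don't turn all that tissue into RNA. Dasatinib has a short half-life, yet in patient-derived xenografts of chemoresistant triple-negative breast cancer, its targets remain less phosphorylated one to three weeks after a three-week course. Bulk RNA responses in those models share no gene across all of them, so sequencing doesn't stand in for the protein measurement.

Your tumor and schedule are different, so start with a blot. Flash-freeze all the tumors, including any that regrow, and record their sizes and days since dosing. Run a few treated ones beside similarly sized controls. Using antibodies that recognize the dog proteins, probe total Src, Src phosphorylated at the equivalent of human Y419, and the total and phosphorylated forms of one substrate.

If the blot supports profiling, you can do it this way.

1. Take three to five tumors from each arm of each graft line, and digest the extracted protein.
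2. Attach isobaric tags, pool, and enrich first with phosphotyrosine antibodies and then by metal affinity.
3. Adjust for loading using each channel's median in the supernatant left from the immunoprecipitation.
4. Within each line, convert every site to log2(intensity / mean vehicle intensity), and test the arms against each other with Benjamini–Hochberg adjustment.
5. See whether Src family kinases, their substrates, DDR1 and ephrin receptors go down as a group, and whether kinase enrichment of the decreased phosphoproteins fits dasatinib.

Judge efficacy from your growth curves, because the breast tumors show the decrease even when they regrow. Leftover drug is one possible cause, so assay it in the tumors if you want to say the effect outlasts exposure.

Now let the blot choose your samples. No decrease means you should add the new group and harvest within hours of dosing. Phospho and total signals falling together mean you should look into protein abundance or cell composition. Lower phospho-to-total ratios mean you should spend your one run on the growth study's tumors.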